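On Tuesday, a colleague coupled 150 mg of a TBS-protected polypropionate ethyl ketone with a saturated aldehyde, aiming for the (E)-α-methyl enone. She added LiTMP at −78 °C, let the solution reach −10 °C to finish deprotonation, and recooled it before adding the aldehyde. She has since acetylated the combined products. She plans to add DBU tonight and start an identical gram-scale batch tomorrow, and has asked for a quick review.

Postpone the larger batch. Enolizing this kind of ketone above −30 °C can give roughly 3:1 E/Z after elimination, and she cannot rely on recooling or excess DBU to erase that history. She should finish the present material, integrate its crude β-vinyl signals, and be ready to separate isomers. Next time, she should follow 30 minutes at −78 °C with 20 minutes at only −50 °C, measured internally, then recool for the aldehyde. Few ketones underpin this advice, so she should confirm high E selectivity on a small portion before scaling up.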